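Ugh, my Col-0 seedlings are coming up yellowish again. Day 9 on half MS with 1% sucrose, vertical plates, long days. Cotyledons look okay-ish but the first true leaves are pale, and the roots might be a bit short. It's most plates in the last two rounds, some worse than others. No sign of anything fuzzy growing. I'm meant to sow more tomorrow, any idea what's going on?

My best bet is iron shortage, often from high pH, since new leaves pale first while cotyledons draw on seed reserves. Press a pH strip onto a spare plate today. Anything around 6.5 or above is suspicious.

For tomorrow, make fresh medium with 0.5 g/L MES, adjusted to pH 5.7 on a freshly calibrated meter. Old or damp salts are the next suspect, so borrow a good batch of complete MS and use about 2.2 g/L. Agar comes third, especially if you recently changed lots, so use a plant-tested one that works for a neighbour. Autoclave for only 15 to 20 minutes and store plates in the dark, because light degrades iron EDTA.

If the worst plates sit nearest the lamps, suspect light or heat instead, and aim for about 100 to 120 µmol/m²/s and 22 °C. Seal with micropore tape, as Parafilm restricts gas exchange.

To confirm, move a few pale seedlings onto the fresh medium, with and without an extra 50 µM iron EDTA. Greener new growth on both within three or four days implicates the old medium, while greening only with the supplement points to iron supply. If neither helps, try another chamber and seed batch. Go ahead and sow, including one old plate for comparison.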